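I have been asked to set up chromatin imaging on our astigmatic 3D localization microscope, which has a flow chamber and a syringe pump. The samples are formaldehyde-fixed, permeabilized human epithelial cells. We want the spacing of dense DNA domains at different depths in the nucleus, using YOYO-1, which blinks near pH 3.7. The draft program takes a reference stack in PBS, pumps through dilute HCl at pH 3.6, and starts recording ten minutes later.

The pump takes these nuclei from neutral to pH 3.6 in a single flush, and that worries me. Fixed nuclei treated so abruptly can lose roughly 40% of their volume in ten minutes, even though nearly salt-free liquid would suggest swelling. I would be measuring contracted chromatin, with high background, few localizations and fast bleaching. Reaching a similar pH over hours distorts much less, so I will let an enzyme make the acid inside the chamber.

1. I will pulse the control cultures with EdU for about 12 minutes and attach a spectrally separate dye after fixation.
2. I will stain the permeabilized, RNase-treated cells with about 12 nM YOYO-1 for 45–60 minutes, so that dye reaches the nuclear center. After washing, I will take confocal stacks of the controls in PBS.
3. I will fill the chamber with fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, stop the pump and seal the ports. This removes oxygen and slowly produces gluconic acid. An aged mixture would already be acidic, and pyranose oxidase would not acidify.
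4. I will wait three to five hours, following pH in a duplicate chamber. It should pass below 4 around three hours and settle near 3.7 by five.
5. I will record once fluorescence is roughly 20% of its initial level and isolated flashes appear under 1–2 kW/cm² near 490 nm.
6. I will rescan the same control nuclei and compare volumes, focus counts and nearest-neighbor distances between focus centroids. Detecting about 10% fewer foci is expected and biases distances upward, so a slight increase would not demonstrate swelling.

The shrinkage estimate rests on little evidence from one cell line, and its mechanism is unknown, so my own controls matter. Even they cannot prove preservation at the finest scales.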